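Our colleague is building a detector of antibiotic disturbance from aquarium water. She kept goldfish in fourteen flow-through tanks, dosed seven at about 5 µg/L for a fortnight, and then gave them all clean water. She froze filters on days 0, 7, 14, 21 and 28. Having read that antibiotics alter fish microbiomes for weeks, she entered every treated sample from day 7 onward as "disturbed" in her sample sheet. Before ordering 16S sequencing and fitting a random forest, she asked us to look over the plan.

Freezing every date was right, but the sample sheet needs changing. Her reading concerns communities living on fish. Skin can remain altered after the surrounding water has lost its detectable shift, which may happen within a week of washout, plausibly through water exchange. At a dose this low, the water may also show little until the second week. Only one of her four positive dates is therefore well supported. A forest forced to separate the others from controls will probably lean on tank identity and flag normal water.

We recommend the following revision.

She should sequence day 14 from both groups first and day 0 next. If she can afford a third date, day 21 tests fading and day 7 tests early detection.

Her starting labels should be undisturbed for baseline and controls, uncertain for treated day 7, and disturbed for treated day 14 once divergence is confirmed. Treated days 21 and 28 should provisionally read "no detectable disturbance". Dosing history belongs in its own field.

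The most important change is to check each label against controls from the same day, since untreated tanks also change over time. After reserving two tanks from each group, she should subsample the remaining profiles to equal depth, compute Bray–Curtis dissimilarities and run a separate PERMANOVA for each date, permuting whole tanks. Treated-to-control distances should exceed both control-to-control and baseline distances before any set, including a washout set, counts as disturbed. Ambiguous sets should stay out of training.

She should report R², the treatment sum of squares over the total, beside each p-value. Its chance average is 1/(n−1), so about 0.11 would be unremarkable with ten training tanks.

Lastly, she should plot scores for the reserved tanks and look for a rise under dosing and a fall after it.

The expected timing has only modest support, and a small experiment can miss a residual effect, so her own distances should decide. Whether the goldfish have recovered requires samples from the fish.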